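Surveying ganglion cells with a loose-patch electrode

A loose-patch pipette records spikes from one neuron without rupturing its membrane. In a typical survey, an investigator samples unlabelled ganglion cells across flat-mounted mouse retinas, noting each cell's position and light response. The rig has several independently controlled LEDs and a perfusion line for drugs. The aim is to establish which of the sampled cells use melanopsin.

Spike recordings hide subthreshold currents. Weak melanopsin currents probably just modulate synaptic drive, so blockade alone may miss two thirds of candidates. Give each cell two tests and **accept either result**, because they find largely separate populations.

Dark-adapt for 90 minutes. Before any drugs, interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, separated by 80 s of darkness. The spectra must match for both cone opsins, and both must saturate rods. Require greater firing to the high spectrum in the last 5 s or following 10 s (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s.

Then apply 80 µM DNQX and 130 µM DL-AP4. Once brief-flash responses vanish, give ten 10 s steps of 460 nm light (15.7 log melanopsin-effective photons/cm²/s), 90 s apart. Require peak 10 s firing above baseline at the same threshold. Use fresh tissue for the next cell.

These assignments are putative, and laboratories report mixed results. Check your rig with melanopsin knockouts, since perhaps a third of positives could be false.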